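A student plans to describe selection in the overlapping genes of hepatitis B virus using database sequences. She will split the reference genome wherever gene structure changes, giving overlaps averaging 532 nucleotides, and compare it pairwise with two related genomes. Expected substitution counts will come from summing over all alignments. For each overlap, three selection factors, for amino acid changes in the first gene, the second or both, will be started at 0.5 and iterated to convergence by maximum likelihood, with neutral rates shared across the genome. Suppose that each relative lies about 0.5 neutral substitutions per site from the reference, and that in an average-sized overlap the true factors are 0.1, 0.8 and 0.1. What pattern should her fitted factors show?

Our factors respond to how far each class of substitution falls below its neutral expectation. Without selection, all three would move from 0.5 towards 1. Could chance in only 532 nucleotides mimic or hide the differences?

Two comparisons at 0.5 substitutions per site give us roughly 530 neutral events. Roughly 30% would alter only the first protein, 30% only the second and 40% both. Applying the true factors leaves about 16, 130 and 21 substitutions. Counting error is then around 25%, 9% and 22%, somewhat more once we allow for repeated hits and shared ancestry. That is far too small to erase an eightfold contrast.

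Misalignment could also make conserved sites look variable, but the many constrained positions anchor this overlap, and summing over alignments accommodates uncertain gaps. Sharing neutral rates across the genome supplies the baseline that the overlap itself largely lacks.

We should therefore recover a low, high, low pattern near 0.1, 0.8 and 0.1, with rough standard errors of 0.03 on the low factors and 0.1 to 0.15 on the high one. Changes affecting the first gene will look strongly constrained, while those affecting only the second will look weakly constrained, perhaps indistinguishable from neutral.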